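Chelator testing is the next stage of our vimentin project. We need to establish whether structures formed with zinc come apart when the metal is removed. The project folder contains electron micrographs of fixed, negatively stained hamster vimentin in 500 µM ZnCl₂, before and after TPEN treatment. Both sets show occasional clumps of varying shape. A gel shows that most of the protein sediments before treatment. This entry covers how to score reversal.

A substantial pellet alongside almost empty grids suggests that the micrographs miss the starting material. Zinc can produce large bundles that probably fail to stick or wash away, so counting the remaining clumps cannot measure reversal.

1. Start reactions on glass slides and never wash them, to avoid losing the product. Combine 5 µL of 1 mM ZnCl₂ with 5 µL of 10 µM vimentin in 5 mM PIPES, pH 7.0, 0.1 mM DTT.
2. Allow 15 minutes at room temperature in a humid box, because drying leaves deposits.
3. Cover one slide and scan it by differential interference contrast. Fibres must be present before their loss means anything. If there are none, titrate zinc towards 2.5 mM.
4. Give parallel 500 µM zinc drops either 1 mM TPEN or matching solvent, which controls for dilution and mixing. Cover and image after 30 minutes.
5. Repeat with 1 mM Zinquin acid added before covering, to follow associated zinc. Excite near 360 nm and collect at 450–520 nm.
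6. Score fibre disorganization and fading fluorescence, which together argue against irreversible aggregation.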